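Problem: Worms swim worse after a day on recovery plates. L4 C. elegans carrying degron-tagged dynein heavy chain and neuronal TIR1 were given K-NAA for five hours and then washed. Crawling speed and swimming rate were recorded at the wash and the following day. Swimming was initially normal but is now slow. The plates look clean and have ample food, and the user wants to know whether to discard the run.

Likely cause: Swimming may respond to dynein loss only after a delay, and depletion can continue well beyond the wash. Keep the run, since repeating it unchanged will not distinguish this from a handling fault.

Main check: Expose worms continuously and score both behaviours at intervals from 1 to 24 hours. Stagger starts to match ages at testing. Because L4 animals become adults during follow-up, map both stages as far as development allows. The order of failure can differ between them.

Then measure neuronal dynein after the five-hour pulse. If swimming takes longer than five hours to fail, and dynein is still low by then, decline after washing is plausible even if crawling improves. If dynein returns promptly, look harder for other causes.

Fix: Record both behaviours at the wash and 24 and 48 hours later with age-matched controls, and interpret each separately. Use the shortest pulse that produces the defect of interest. Compare untreated tagged worms with and without TIR1 to check for background degradation.

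Caution: Poor swimming while dynein remains below normal does not establish irreversible injury.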